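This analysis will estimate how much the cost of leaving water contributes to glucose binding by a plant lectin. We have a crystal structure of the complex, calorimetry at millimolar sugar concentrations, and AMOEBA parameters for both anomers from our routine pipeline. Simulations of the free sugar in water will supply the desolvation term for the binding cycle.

Simulated glucose hydration depends strongly on the hydroxyl oxygen quadrupoles, which help describe the lone pairs. Routine scaling to 0.6–0.7, inherited from small alcohols, would make desolvation roughly 5 kcal/mol too cheap against the customary reference.

We will therefore use 100% of the gas-phase oxygen quadrupoles. Before sampling, we will compare the pipeline's output with the unscaled values and divide out any reduction from every affected component. Hydrogens will receive no added scaling.

Desolvation will equal the sum of the electrostatic and van der Waals switch-off free energies in water, minus the electrostatic switch-off free energy in vacuum. Each anomer will get three replicates to establish uncertainty, and we will combine the means as 0.36α + 0.64β.

With grid-based multipoles, we anticipate a cost in the region of 26 kcal/mol. Low volatility makes the experimental figure uncertain, so we will also check that finite-size-corrected diffusion at 0.1 mol/kg approaches 6.6 × 10⁻¹⁰ m²/s.

This choice worsens diffusion in concentrated solutions and is supported only in dilute water. We will assess the complete binding cycle separately against our calorimetry.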